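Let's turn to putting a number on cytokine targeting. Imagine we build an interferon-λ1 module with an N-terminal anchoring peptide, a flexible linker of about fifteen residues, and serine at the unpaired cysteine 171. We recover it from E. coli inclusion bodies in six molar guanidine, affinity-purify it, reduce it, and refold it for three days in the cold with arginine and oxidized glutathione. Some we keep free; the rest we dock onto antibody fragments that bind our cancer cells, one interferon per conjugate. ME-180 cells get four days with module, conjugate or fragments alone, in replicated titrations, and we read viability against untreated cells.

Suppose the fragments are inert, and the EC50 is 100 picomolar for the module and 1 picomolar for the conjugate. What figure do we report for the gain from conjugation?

Let's follow the interferon from the inclusion bodies. After refolding, some is native, and some may be misfolded or aggregated while still counting as protein. If docking enriched the active molecules, we would credit targeting with a purification effect. But both arms come from the same preparation, and docking selects for the anchoring peptide, so a soluble inactive fraction should largely carry through and cancel. Aggregates might be left behind, but even a half-active module becoming fully active gives only twofold. Explaining the whole shift would need a module that was at most 1% active, which fits poorly with an EC50 of 100 pM, a respectable potency for this cytokine.

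Next, could the peptide hinder the free module until docking relieves it? The flexible linker makes major obstruction unlikely, and removing the unpaired cysteine limits disulfide scrambling. Titrating native recombinant interferon-λ1 alongside would check both concerns.

In the wells, we have one interferon per molecule in each arm, so molar concentrations compare directly, and the inert fragments add no effect of their own. Binding to the cell holds the interferon near its receptor, which can readily produce a shift of this size.

We report about a 100-fold gain in potency, from 100 pM to 1 pM, for conjugate over free module in the four-day ME-180 viability assay, provided the curves reach similar plateaus. To assign that gain specifically to antigen binding, we would add a nonbinding conjugate or compete with excess fragments.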